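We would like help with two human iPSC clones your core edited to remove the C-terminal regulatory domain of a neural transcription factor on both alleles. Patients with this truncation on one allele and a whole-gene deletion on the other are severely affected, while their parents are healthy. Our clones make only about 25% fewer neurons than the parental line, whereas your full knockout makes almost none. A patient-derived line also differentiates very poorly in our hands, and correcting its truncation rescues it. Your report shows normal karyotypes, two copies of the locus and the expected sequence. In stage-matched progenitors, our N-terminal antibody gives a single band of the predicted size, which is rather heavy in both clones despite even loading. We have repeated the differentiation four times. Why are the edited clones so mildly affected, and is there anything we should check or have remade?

The likeliest explanation is dosage. Your clones have two truncated alleles, whereas the patients have only one, and the heavy band suggests that the truncated protein also accumulates. Enough of a weakened protein could support nearly normal differentiation. Nothing here suggests faulty editing, so the clones do not need remaking, but we would add a matching genotype.

1. Quantify protein in stage-matched progenitors from the parental, edited, patient and corrected lines, using a dilution series. The patient line should have clearly less than your clones. Run RT-qPCR alongside, since more protein with unchanged mRNA suggests stabilisation, while more mRNA suggests feedback.
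2. Have us delete one allele in each clone, giving truncation over null, and make a wild type over null control. Differentiate two or three clones of each alongside the existing lines. Severe failure only in truncation over null would confirm dosage. Graded knockdown is a quicker preliminary test.
3. Compare the exact alleles. If the patient's stop codon triggers nonsense-mediated decay and our edit escapes it, patients would make even less protein, and we should knock in their exact variant.

If truncation over null remains mild at patient-like protein levels, genetic background or neighbouring genes in the patient's deletion become the best candidates. Raising expression of the truncated protein in the patient line would then show whether dose alone can rescue it.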